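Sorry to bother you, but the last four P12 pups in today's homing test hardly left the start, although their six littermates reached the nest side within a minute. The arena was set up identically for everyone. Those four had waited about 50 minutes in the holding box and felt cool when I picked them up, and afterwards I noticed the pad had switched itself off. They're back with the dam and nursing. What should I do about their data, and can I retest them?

They were most likely chilled, which makes P12 pups sluggish, so those trials don't measure homing. Keep the records, but exclude them as a heating failure, applying the same rule to any pup that waited on the cold pad, whatever its score.

Yes, you can retest tomorrow, provided they're warm, active and feeding. They'll be older and familiar with the arena, so rerun all ten and report that session separately. Any pup that's still slow when warm needs a health check, and you should note the incident in the animal records.

Next time, use a pad without automatic shutoff, keep the holding box at about 32 to 34°C with a thermometer at pup level, and take pups from the dam just before their trials.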